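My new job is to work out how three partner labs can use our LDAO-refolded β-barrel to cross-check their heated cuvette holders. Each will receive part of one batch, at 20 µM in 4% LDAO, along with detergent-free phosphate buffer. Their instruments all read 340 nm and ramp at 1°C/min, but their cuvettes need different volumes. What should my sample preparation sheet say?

Variation between refoldings would normally come first, but everyone is getting the same batch. The loose end is that each lab could dilute a two-component stock by a different amount. The proportion would survive any such dilution, making the samples seem equivalent, while the balance between the components' effects could shift.

A lab that tops up a large cuvette will have less protein per millilitre, which delays aggregation, but also less LDAO, which hastens it. For this kind of sample I expect the detergent effect to be larger, probably because even surplus micelles help to isolate unfolding barrels. That lab would report a low midpoint and might recalibrate a perfectly good holder.

My sheet must therefore give absolute concentrations, since the ratio alone does not fix the midpoint. To choose them, I will scan 5 to 25 µM protein at 1% LDAO, and separately dilute the stock stepwise to 0.5%, checking folding and oligomers throughout. These series can slope in opposite directions, so I need both to set tolerances. If it proves well behaved, I will specify one volume of stock plus three of buffer, giving every lab 5 µM protein in 1% LDAO to heat at 1°C/min.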